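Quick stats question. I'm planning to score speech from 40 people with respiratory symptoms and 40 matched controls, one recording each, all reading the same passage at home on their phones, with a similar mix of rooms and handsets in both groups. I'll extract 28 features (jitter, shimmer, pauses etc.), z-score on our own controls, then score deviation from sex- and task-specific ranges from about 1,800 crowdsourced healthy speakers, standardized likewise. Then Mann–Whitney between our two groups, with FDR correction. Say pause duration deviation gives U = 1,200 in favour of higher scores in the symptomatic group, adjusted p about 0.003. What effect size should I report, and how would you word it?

Acoustic reference ranges traditionally come from quiet, standardized recordings and assume comparable capture, so home noise could shift jitter, shimmer or pause detection. Here, however, the reference is crowdsourced, both datasets are standardized, and the tested groups share a passage and similar rooms and handsets. Any remaining reference mismatch applies to both groups and would more likely blur a difference than create one this large. Noise would need to differ systematically between groups, which nothing suggests.

The effect size follows directly: U/(n₁n₂) = 1,200/1,600 = 0.75, giving a rank-biserial correlation of 2 × 0.75 − 1 = 0.50. The statistics also agree, since z is about 3.85 and the two-sided p about 0.00012, or 0.003 as the top-ranked result among 28.

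Report the rank-biserial correlation with its probability interpretation: “Pause duration deviation scores were higher in symptomatic participants than in matched controls (n = 40 each; U = 1,200, FDR-adjusted p ≈ 0.003; rank-biserial r = 0.50). A randomly chosen symptomatic participant had a 75% probability of scoring higher than a randomly chosen control, counting ties as half.” Add group medians, interquartile ranges and a bootstrap 95% interval for r, which should be roughly 0.27 to 0.69.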